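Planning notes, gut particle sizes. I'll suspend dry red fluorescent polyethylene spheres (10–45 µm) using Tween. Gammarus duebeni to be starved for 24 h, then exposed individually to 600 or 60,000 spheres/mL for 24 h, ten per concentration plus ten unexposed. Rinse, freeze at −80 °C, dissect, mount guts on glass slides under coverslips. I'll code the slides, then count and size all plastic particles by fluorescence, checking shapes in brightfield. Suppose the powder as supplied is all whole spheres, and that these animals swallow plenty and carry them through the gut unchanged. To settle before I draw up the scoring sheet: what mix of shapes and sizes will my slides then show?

Let's start with what the microscope responds to, which is red light from dye, or from anything else that glows in that channel. If the animals leave the spheres unchanged, an apparent fragment has to come from our handling or from something we misidentify.

Could we break the spheres ourselves? Tween only wets polyethylene, and ordinary mixing supplies very little force to particles this small. Freezing at −80 °C stiffens the polymer, but shattering it takes hard impact, as in cryogenic milling. Solid spheres contain no water to expand, and we dissect after thawing. A coverslip rests on soft, wet tissue, and even firm pressure would tend to flatten ductile polyethylene. To give a substantial fragment population, these steps would have to shatter spheres routinely, whereas we should expect at most an occasional dent or nick from the instruments.

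What else could glow? Cuticle and food residues can autofluoresce, and starvation won't remove them all. However, we are looking for large, intensely dyed spheres with smooth outlines in brightfield. Dim, irregular specks should be easy to separate from these, and the coded unexposed guts will show us that background. Touching spheres can also look like one irregular object, but focusing through the clump should reveal their round edges.

So we should see whole, round spheres of about 10–45 µm, singly or in clusters, with essentially no true fragments. Their sizes should broadly follow the stock, perhaps shifted within that range by selective swallowing. The higher concentration will probably give more spheres and more crowding, though not necessarily a hundred times more, and unexposed guts should contain none. We can build the sheet around intact sphere count and diameter, with columns for unresolved clusters, deformed spheres and suspected fragments, expecting the last two to stay nearly empty.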